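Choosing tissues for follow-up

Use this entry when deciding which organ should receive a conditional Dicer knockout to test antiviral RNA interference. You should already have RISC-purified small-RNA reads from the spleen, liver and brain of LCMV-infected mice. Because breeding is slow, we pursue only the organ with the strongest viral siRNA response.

1. Align locally, counting up to three soft-clipped bases toward length, so added bases remain visible.
2. Flag reads starting at segment termini with a non-templated 5′ G. These apparently Dicer-independent RNAs survive purification and extend from 20 nt into siRNA sizes, potentially promoting the wrong organ.
3. Retain other terminal reads, because likely siRNAs cluster there.
4. Rank organs by unflagged 21–23-nt viral reads per million host miRNA reads.
5. Repeat with flagged reads included, since exclusion may sacrifice true siRNAs. If the winner changes, treat the choice as unresolved.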